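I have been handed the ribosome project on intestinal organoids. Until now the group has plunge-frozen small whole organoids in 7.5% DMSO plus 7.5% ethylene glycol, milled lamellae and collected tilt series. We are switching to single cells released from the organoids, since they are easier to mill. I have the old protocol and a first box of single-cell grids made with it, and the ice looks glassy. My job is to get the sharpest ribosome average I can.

Before booking the microscope, I should ask what that dose was chosen for. It had to protect the slowly cooling middle of an organoid. A lone cell cools faster and should need less. Any surplus reduces contrast between protein and solvent, so my ribosomes will align worse while the ice still looks perfect.

I therefore need to find where vitrification fails. Mouse 6/8-cell blastomeres offer a landmark: 2.33% of each agent suffices, about a third of the whole-embryo dose, but 1.75% does not. My cells are different, so I cannot assume their threshold.

I will freeze well-spaced cells in 3.5%, 2.33%, 1.75%, 1% and 0% of each, keeping the blotting constant. I will mill several per condition, look for crystalline reflections inside the cells, and keep the lowest dose that is consistently vitreous.

I don't know how much resolution this will buy. To find out, I will compare contrast at matched thickness and defocus, then compare averages built from equal particle numbers on the same microscope.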